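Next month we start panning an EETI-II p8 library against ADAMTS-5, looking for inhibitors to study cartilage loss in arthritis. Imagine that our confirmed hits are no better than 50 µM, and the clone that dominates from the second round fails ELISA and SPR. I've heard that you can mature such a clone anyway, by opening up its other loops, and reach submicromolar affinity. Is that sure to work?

No. It rests on one clone against Notch2, and success with a protease has not been established. Still, rejecting every screen-negative clone can lose a useful parent, and your hits would be weak enough to justify checking.

Compare equal inputs of candidate and unmodified scaffold phage in one pan, with and without ADAMTS-5, titering before any amplification. Set the candidate aside unless its recovery is target-dependent and above the scaffold's.

If it passes, try this first, on both it and your best confirmed hit. Map residue preferences by selecting a pool of single NNK substitutions covering every non-cysteine position. Then pan separate p8 libraries that fully randomize untouched loops, plus one that softly randomizes the original loops. Shift about ten leading clones to p3 and retain those with more than double the BSA signal in ELISA. Reselect each from two libraries, one randomizing a secondary loop with preferences and one softly varying the original loops.

Rank folded synthetic descendants of both parents by SPR, and test the tightest for protease inhibition.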